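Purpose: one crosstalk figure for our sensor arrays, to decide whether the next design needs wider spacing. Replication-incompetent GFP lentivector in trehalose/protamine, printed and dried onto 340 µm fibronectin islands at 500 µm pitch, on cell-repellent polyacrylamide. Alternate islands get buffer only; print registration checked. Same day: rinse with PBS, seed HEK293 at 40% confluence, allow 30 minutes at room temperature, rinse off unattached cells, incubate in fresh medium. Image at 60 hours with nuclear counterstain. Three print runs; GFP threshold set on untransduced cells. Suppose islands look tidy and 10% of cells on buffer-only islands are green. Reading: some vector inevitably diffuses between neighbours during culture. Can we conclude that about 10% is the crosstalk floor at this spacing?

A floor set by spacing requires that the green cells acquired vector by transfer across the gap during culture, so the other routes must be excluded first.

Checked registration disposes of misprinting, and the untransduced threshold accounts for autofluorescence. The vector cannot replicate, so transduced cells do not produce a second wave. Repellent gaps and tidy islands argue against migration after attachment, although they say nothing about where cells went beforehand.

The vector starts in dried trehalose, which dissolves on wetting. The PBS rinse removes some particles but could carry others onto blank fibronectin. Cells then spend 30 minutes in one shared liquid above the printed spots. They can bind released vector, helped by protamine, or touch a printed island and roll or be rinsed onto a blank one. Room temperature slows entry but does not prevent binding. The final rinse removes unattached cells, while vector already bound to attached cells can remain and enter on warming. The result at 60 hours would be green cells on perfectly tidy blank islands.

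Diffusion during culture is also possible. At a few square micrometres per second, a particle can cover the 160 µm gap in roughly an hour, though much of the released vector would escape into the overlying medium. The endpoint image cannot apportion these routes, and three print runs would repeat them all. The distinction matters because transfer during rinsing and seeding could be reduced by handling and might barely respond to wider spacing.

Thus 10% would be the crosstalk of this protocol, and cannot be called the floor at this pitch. A floor is what survives once avoidable transfer is removed, so the useful question is whether these two rinses are avoidable. They appear to be. Cells that miss an island cannot colonise the repellent gel, and seeding medium will rehydrate the spots without help from PBS. Each rinse meanwhile drives liquid across a gap of only 160 µm, the second while cells are barely attached. Material moved that way could land mostly next door, so even short-range crosstalk would not establish diffusion.

Whether skipping the washes helps or simply leaves more free vector cannot be worked out from the protocol. It has been found experimentally with such arrays that either rinse tends to worsen mixing between HEK293 islands, and that unrinsed arrays show little. This is a limited observation, with no established mechanism or size, so it does not say how much of the 10% will disappear.

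Split each of the three print runs between the present protocol and one with both rinses omitted. For the latter, add cells gently to the dry array, allow the same 30 minutes, and incubate without changing the medium. Compare green fractions on buffer-only islands at 60 hours, expecting fewer without rinsing, and base the spacing decision on that result.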